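Judging a weak promoter that reads near the no-insert control

In an E. coli chromosomal lacZ reporter, a fragment with a working weak promoter can read the same as the no-insert strain. The promoter's activity sits on top of a fragment background that can be less than half the no-insert value, a gap of a few Miller units. Subtracting the no-insert value then erases a real signal, however tight the replicates. Why the backgrounds differ is unknown.

This is established for one sigma-70 promoter fragment in aerobic culture. Whether it happens with other inserts, plasmid reporters or fluorescent reporters is not established, so do not borrow this gap as a correction. For signals far above background, the no-insert control is adequate.

Inactivating the promoters within the same fragment tests their contribution directly. Locate each candidate −10 element facing the reporter and, for sigma-70 promoters, change the conserved adenine at −11 to thymine, keeping the fragment's length and junctions unchanged. If several promoters face the reporter, make each single mutant and one with all of them inactivated. Silencing an upstream promoter can raise transcription from a close downstream one in vitro, so do not assume that their separate activities add up exactly.

Assay the intact fragment, mutants and no-insert strain together in one host, with at least three independent cultures each. If mutation lowers expression, call the fragment active. Otherwise, report no activity detected from those elements, then map start sites or retest without repression. If you cannot run this comparison, report a reading near the no-insert value as unresolved.

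The follow-up matters because you may have mutated the wrong element, and a real but repressed promoter can be statistically indistinguishable from its −10 mutant. An in vitro transcript that disappears with the substitution confirms the promoter's assignment.

To put a number on activity, subtract the fully inactivated fragment's mean from the intact fragment's mean. The standard error of that difference is the square root of the sum of the two squared standard errors. The full mutant is a workable estimate of background rather than a validated zero, since a point mutation may leave some activity in cells.

When a fragment reads near the no-insert value, decide by whether inactivating its promoters lowers the signal, and accept a reproducible drop as activity even if the intact fragment never exceeds the no-insert strain.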